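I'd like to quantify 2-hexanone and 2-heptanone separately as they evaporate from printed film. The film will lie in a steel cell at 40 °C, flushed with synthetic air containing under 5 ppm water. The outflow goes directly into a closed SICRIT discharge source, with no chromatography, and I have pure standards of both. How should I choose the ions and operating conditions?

Start from the fact that your molecules must react in an energetic environment before you can see them. A step like that seldom comes with a guarantee of one product, and its side products get counted as something else. Maleimide dyes, for example, are meant to label a protein's cysteine, but given long enough they label amines too, and fluorescence alone won't tell you which you made.

For you, the intended products are the protonated ketones, MH⁺, at m/z 101 and 115. Further reaction in the discharge would make both read low, and could erase the difference between them.

In air as dry as yours, expect just that. Don't plan around NO⁺ adducts, because proton transfer can remain the main route, driven by m/z 29, probably N₂H⁺. It is energetic enough to fragment these ketones almost completely, so a full scan looks like a collision-induced spectrum of MH⁺ with the collision energy off. Both compounds give 45 and 55.

Pass about three quarters of the inlet flow through a pure-water bubbler, joining it to the sample stream after the cell. Equilibrate for at least eight minutes, and check that each standard gives mainly MH⁺ and its hydrate. Avoid quantifying on 55, which is also a water cluster. Calibrate on 101 and 115, and use exactly the same humidity and flows for the film.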